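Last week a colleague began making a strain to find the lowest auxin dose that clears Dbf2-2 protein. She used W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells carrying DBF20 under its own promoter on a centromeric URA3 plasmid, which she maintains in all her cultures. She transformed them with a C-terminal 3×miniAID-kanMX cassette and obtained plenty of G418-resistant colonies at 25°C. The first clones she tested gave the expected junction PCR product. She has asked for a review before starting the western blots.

Her construction is appropriate, and she should carry on. Direct tagging fails when dbf2-2 is the only source of this essential kinase activity. In that setting, either one or three C-terminal miniAID repeats kill uninduced cells, survivors are suspect, and CDC14-TAB6-1 has to go in first. Her cells have DBF20 on a plasmid, which supplies the activity whatever the tag does to Dbf2-2. Healthy transformants are therefore expected, and there is no reason to add a bypass.

The remaining work is routine.

1. Restreak several clones to single colonies at 25°C on medium lacking uracil. If G418 is included in synthetic medium, use glutamate in place of ammonium sulfate so that the selection works.
2. Check both integration junctions, and sequence the gene to confirm the reading frame and the temperature-sensitive mutations.
3. Blot uninduced cells beside the untagged parent to identify the fusion protein.
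4. Freeze independent clones, listing the plasmid as part of the genotype.
5. Grow cultures in selective medium with 2% raffinose, then add 1% galactose to induce OsTIR1. Keep the induction time and temperature the same throughout.
6. Divide each culture among a solvent control and a series of indoleacetic acid concentrations that includes 0.1 and 0.25 mM. Give every flask the same amount of solvent.
7. Collect samples before addition and at intervals afterwards. Normalize the fusion signal to a loading control, and choose the lowest dose that takes it below detection within the time she needs.

She should expect the cultures to keep dividing in auxin, since the untagged Dbf20 is not a target for degradation. That growth says nothing about how much Dbf2-2 remains, and the blot is the right readout for her question. Keeping the plasmid under selection, as she already does, is all the extra care this strain needs.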